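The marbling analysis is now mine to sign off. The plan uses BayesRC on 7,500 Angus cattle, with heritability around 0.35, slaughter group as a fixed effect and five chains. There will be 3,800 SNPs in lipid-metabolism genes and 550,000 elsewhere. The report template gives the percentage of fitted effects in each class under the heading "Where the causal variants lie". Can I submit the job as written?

That heading equates the place where something is fitted with the place where it acts. For slight effects among correlated predictors, those can differ: any of several neighbours explains the data about equally well, and most neighbours may belong to the majority group. Here a lipid-gene effect could be represented by any of numerous linked SNPs elsewhere. Our lipid percentage would come out low, and readers would infer undiscovered biology.

I know that a flawless annotation doesn't prevent this in BayesRC. Given 4,000 causal variants, all annotated, the outside class can pick up anything from roughly 200 to 3,000 effects, mainly in the smallest component. With that range, I can neither trust a big outside count nor dismiss it. Agreement among five chains won't decide it either.

Before signing, I'll add replicate fits to artificial phenotypes built on these 7,500 genotypes, matching heritability and classes. One set will have only lipid-gene causes, and further sets will have rising shares elsewhere. The heading becomes "Where effects were fitted", followed by all scenarios consistent with the table. Should the lipid-only set be among them, I'll write that the counts establish neither an outside contribution nor complete capture.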